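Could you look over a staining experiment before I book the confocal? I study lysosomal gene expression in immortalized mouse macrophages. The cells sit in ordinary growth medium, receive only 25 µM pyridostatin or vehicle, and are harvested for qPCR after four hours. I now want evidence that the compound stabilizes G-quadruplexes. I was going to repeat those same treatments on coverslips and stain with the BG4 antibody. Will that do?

Yes, repeat your qPCR conditions. Copying a functional assay becomes risky when macrophages receive lipopolysaccharide with or before pyridostatin, because that can cancel the BG4 increase although the compound still suppresses cytokines. Your cells receive no stimulus, so your existing groups already make the right comparison.

Fix both at four hours, stain them together, and image them with identical settings. Measure BG4 intensity in each nucleus, then divide the pyridostatin mean by the vehicle mean. If that ratio exceeds one in each of three independent experiments, you have support for stabilization.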